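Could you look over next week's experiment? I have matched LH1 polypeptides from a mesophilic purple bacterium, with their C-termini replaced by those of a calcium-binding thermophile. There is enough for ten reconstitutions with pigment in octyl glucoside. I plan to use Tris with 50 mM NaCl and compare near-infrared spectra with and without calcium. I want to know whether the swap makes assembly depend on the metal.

Most people would first check the buffer with wild type, but passing that check does not qualify it for a chimera. Yours exceeds 0.05 M ionic strength. Around 0.06 M, the Rhodobacter sphaeroides chimera with Thermochromatium tepidum ends can appear wholly calcium-dependent, although it assembles weakly unaided near 0.02 M. Ionic strength itself is the leading suspect, with general marginal stability and charge interactions in the tails both candidates for why that chimera is so sensitive.

Check your pair this way.

1. Make 50 mM Tris, pH 8.5, without salt, giving about 0.014 M ionic strength. Keep phosphate out, as it precipitates calcium.
2. Form B820 subunits by lowering the detergent from 0.9% through 0.75% to 0.64%.
3. Prepare five conditions in duplicate: no addition, 5 mM CaCl₂, 45 mM NaCl, both together, and 15 mM NaCl as the ionic strength match for calcium.
4. Cool to 4 °C and scan.

If any calcium-free condition reproducibly forms LH1, conclude that the swap has not made calcium essential.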